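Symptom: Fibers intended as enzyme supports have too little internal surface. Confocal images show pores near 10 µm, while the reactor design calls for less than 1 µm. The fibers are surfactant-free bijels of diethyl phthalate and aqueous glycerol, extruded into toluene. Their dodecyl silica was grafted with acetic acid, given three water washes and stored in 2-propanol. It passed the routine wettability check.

The likely cause is that the silica entered the alcohol from water still near pH 3. Wettability checks barely detect this.

Prepare freshly washed particles and titrate them in water to pH 7–8 with 0.1 M NaOH, without overshooting. Then exchange them twice into 2-propanol and recast. Pores should shrink by about an order of magnitude, even though greater charge might be expected to impede adsorption. This remedy is established for only one silica and liquid system, so verify it against an untreated portion, imaging from core to rim.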